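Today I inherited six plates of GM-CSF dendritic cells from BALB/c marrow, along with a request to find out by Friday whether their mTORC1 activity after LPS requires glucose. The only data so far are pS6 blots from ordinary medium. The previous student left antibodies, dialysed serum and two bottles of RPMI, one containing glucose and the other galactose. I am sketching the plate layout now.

Those two bottles won't answer this. Galactose lets these cells respire enough to keep AMPK quiet, so mTORC1 would stay active and I could wrongly call it glucose-independent. I need to take glucose away and put no other sugar in its place.

I'll order sugar-free RPMI, give LPS for 8 hours in normal medium, then wash into 10, 2 or 0 mM glucose with dialysed serum. About 20 hours later, I'll check viability and look for pACC rising as pS6K falls, with 20 nM rapamycin marking the floor.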